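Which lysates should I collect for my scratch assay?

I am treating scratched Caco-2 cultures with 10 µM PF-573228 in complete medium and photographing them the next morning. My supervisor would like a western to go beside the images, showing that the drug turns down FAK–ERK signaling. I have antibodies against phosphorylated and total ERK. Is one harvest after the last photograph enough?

Harvest at one hour and at the endpoint, each alongside vehicle, and be ready for an increase. In Caco-2 cells, this drug can raise phospho-ERK within an hour and hold it high at 24 hours, even as FAK phosphorylation and migration drop. Other labs see decreases or no change in other cells, so check yours.

Add FAK-pY397 and total FAK antibodies, because ERK cannot tell you whether the drug worked. For each protein, divide the treated phospho/total ratio by the matching vehicle ratio, and use a two-sided test.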